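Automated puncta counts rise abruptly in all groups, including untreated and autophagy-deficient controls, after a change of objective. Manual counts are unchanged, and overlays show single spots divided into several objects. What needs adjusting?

Your spot size and splitting settings need rescaling. The new objective probably gives smaller pixels, so each spot covers more of them and noise within it is read as several peaks.

1. Check the image calibration, using a stage micrometer if the metadata look doubtful.
2. Multiply lengths set in pixels, including spot diameter, smoothing radius and minimum peak separation, by old pixel size divided by new. Multiply area limits by that ratio squared. Going from 40x to 63x on the same camera means about 1.6 and 2.5 times, respectively. For stacks, check the z spacing too.
3. If spots still split, increase smoothing slightly, then raise the peak prominence or weaken the watershed. Recheck the intensity threshold, since a different numerical aperture changes brightness. Raising the minimum object size alone can discard real puncta.
4. Compare overlays and manual counts for about 20 cells, including autophagy-deficient controls and your most crowded condition. Single spots should count once while close neighbours stay separate.

Then lock the settings and rerun everything taken with the new objective. There should be no need to reimage. Avoid applying a correction factor to existing counts, because large, bright spots tend to split more. If one experiment spans both objectives, compare treatments with controls taken on the same one, and save a named settings file for each.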